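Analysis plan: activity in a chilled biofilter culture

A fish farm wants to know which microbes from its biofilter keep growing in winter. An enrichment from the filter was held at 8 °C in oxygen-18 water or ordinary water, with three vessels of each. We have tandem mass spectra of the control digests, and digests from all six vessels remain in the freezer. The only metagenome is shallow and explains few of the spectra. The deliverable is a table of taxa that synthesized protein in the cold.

Reference material. Casanovo will read sequences directly from the control spectra to replace the inadequate metagenome. Any heavily labeled digest will be combined one to one with control peptides before measurement, giving each run identifiable reference forms.

Database. Only pooled predictions scoring above 0.99 will enter the first search. This choice matters most. Raw output can hold around ten incorrect sequences for each correct one, and some differ from a real peptide by a few residues at the same mass. Because they were inferred from our own spectra, they can defeat both the true sequence and the decoys. A generous database would thus hide growing organisms, and no cleanup of the results would reinstate their peptides.

Search. Entries will be treated as complete peptides, with digestion switched off and a 1% false discovery rate. Oxygen-18 uptake will be calculated in MetaProSIP.

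Tuning. Separate, complete searches will use thresholds of 0.90, 0.95, 0.99 and 0.995. For each, we will count labeled peptides present in two or more vessels that match proteins of credible biofilter organisms, and the highest count will decide. Comparing assignments spectrum by spectrum will show whether tightening frees more true peptides than it excludes. This check is needed because experience with the threshold covers few communities and one software combination.

Error control. We will append tryptic peptides from an organism absent from the culture and calculate E(1 + 1/r)/(T + E), looking for about 1%. Here E and T are the foreign and target peptides identified, and r is the ratio of foreign to target entries. The share of peptides lacking any reference match will be tracked too, because the formula overlooks almost-correct sequences.

Reporting. A taxon will need three replicated peptides, placed by lowest common ancestor with leucine and isoleucine merged. Labeled peptides with no placement or an unlikely one will get a similarity search. Absence from the table will not establish that a rare organism was inactive.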